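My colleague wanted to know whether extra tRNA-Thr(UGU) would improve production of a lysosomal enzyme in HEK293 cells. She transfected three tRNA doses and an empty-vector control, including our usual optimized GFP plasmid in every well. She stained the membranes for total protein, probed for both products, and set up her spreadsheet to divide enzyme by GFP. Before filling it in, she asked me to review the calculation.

The denominator needs changing. This tRNA is scarce in HEK293 cells, and supplying more raises optimized GFP even though that gene almost lacks the matching ACA codon. If enzyme and GFP both doubled, her spreadsheet would show no benefit. She should divide each enzyme band by its lane's total protein, divide that by the corresponding empty-vector value, and average independent transfections to even out delivery. GFP should get the same calculation and its own graph. Only a flat response across doses would justify using it as a control.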